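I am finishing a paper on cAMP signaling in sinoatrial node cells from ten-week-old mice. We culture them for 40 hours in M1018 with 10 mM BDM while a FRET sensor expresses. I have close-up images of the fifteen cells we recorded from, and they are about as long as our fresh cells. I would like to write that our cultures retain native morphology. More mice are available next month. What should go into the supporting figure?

Images like yours arise when someone searches a dish for a recordable cell and then photographs it. Looking healthy is how a cell enters the dataset. In BDM, a few cells do stay that way for 40 hours, while the wider population shortens and rounds much as in unsupplemented medium. Your fifteen therefore cannot justify that sentence.

Use next month's animals as follows.

First, split each preparation four ways: no additive, your current BDM, about 6.5 µM blebbistatin, and 20 µM (S)-nitro-blebbistatin. The last is the one I would adopt, because it should maintain length and the fraction of spindles. Ordinary blebbistatin maintains length but gives up some spindles, and its own fluorescence would contaminate your FRET signal.

Second, let the cells attach to laminin for four hours at 37°C with their drug and 10% serum. Then exchange into serum-free medium with drug and sensor vector.

Third, and most important for the figure, pick stage positions randomly and take wide views at 0 and 40 hours. Score everything in them. Spindle percentage is 100 × elongated cells / all cells, including the rounded ones. Keep the count per field to expose cell loss. Add midline lengths, and specify in the legend whether round cells contribute. Show both measures, with axes starting at zero, because a dwindling set of spindles can still look normal in length.

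Fourth, estimate the decline and its spread from about three preparations, and size the final experiment to detect a fall in BDM.

Finally, wash out the drug and compare firing rate, action potential amplitude, maximum diastolic potential and membrane HCN4 staining against fresh cells. Compare isoproterenol dose responses too if you have transgenic cAMP reporter mice.

The evidence here is thin and other groups' outcomes are inconsistent, so let your own counts decide the wording. Even a good outcome supports only similarity through 40 hours.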